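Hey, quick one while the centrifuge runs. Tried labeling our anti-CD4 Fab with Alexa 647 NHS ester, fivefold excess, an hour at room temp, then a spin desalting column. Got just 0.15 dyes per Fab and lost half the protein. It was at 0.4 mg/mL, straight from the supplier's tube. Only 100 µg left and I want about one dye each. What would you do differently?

My best bet is that something in the supplier's buffer is consuming the dye. Check the datasheet for Tris, glycine, azide, BSA or gelatin. The low concentration also hurts, since hydrolysis outcompetes labeling at 0.4 mg/mL, and plain PBS is below the ideal pH. Damp or old dye is the other suspect.

Exchange into PBS using a prerinsed 10 kDa centrifugal filter, with three rounds of dilution, and finish at about 50 µL, aiming for 1.5 to 2 mg/mL. Add a tenth volume of fresh 1 M sodium bicarbonate, pH 8.3. This won't remove BSA or gelatin, which call for affinity purification or carrier-free Fab.

Dissolve fresh dye in anhydrous DMSO and try 15 µg of Fab first. That is 0.3 nmol, so a fivefold excess is 0.5 µL of 3 mM dye. Give it an hour in the dark, then scale the excess for the rest according to the result. You can relabel if it comes out low.

Your protein probably stuck to the column, as small, dilute loads often do. Use a 7 kDa cutoff column sized for your volume (a micro format for the pilot) and low-binding tubes. When checking the ratio, subtract 3% of A650 from A280, and use extinction coefficients of about 70,000 for Fab and your dye supplier's value.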